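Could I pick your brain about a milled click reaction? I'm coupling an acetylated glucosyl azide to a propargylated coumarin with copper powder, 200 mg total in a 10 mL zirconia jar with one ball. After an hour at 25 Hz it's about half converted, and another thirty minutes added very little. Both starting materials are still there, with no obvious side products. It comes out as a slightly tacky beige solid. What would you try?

I'd add a little liquid first, about 40 to 50 µL of acetonitrile or ethyl acetate for your 200 mg. A clean stall with a tacky solid usually means that the mixture is coating the copper and cushioning the ball, and a little solvent lets the reactants move again. Scrape down your stalled batch, add the liquid and mill for 30 minutes at 30 Hz.

Then let its appearance guide you:

- If it is smeared on the wall or ball, add 200 to 400 mg of sodium chloride to make it powdery, and wash that out afterwards. A 10 mm ball suits this jar.
- If it is well mixed but still stalled, you probably lack active copper. Add fresh powder or, more reliably, 5 mol% CuI. To avoid copper salts, try one equivalent of sodium ascorbate and keep milling while conversion rises. It can activate copper mesh, possibly by freeing Cu(I) from the surface oxide, and may help powder too.
- If neither helps, finish it overnight in THF and water with 5 mol% copper sulfate and 20 mol% sodium ascorbate.

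Avoid methanol with base, which strips the acetates. Wash the product solution with aqueous EDTA at workup, since residual copper can broaden the NMR signals and quench the coumarin's fluorescence.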